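Pores just 0.4 µm wide separate the cells in a common test of lipid transfer. The test can come out blank even when unfiltered donor medium transfers lipid perfectly well, possibly because the membrane stops large carriers. Repeating it with the same membrane would repeat the omission.

Implanted catheter pieces set a similar trap in antibiotic testing. Host tissue clogs intact tubes and probably shields their bacteria, so an active drug can look inert unless the tubes are slit beforehand. In both tests, something standing in the way can lower every replicate together.

Consider this when booking our carbohydrate service.

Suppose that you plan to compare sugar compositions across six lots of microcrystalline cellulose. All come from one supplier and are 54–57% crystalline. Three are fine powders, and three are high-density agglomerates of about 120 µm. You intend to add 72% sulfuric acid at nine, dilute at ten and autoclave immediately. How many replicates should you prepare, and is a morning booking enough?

Half of these samples may put more in the reagent's way than the others do. Densely packed cellulose probably delays acid much as the clog hinders the drug, and some such grades remain incompletely hydrolysed after an hour, despite similar crystallinity. Extra replicates could then give you a very precise, false finding that the coarse lots contain proportionally more hemicellulose. Unlike a sieve, though, this obstacle can be eased by milling and waiting.

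Prepare triplicates and book the whole day. Ball-mill and dry the coarse lots the day before. At nine, wet each 5 mg portion with 50 µL of acid, hold it at room temperature, and dilute and autoclave at one. Four hours is provisional, so start matching one-hour tubes at noon. Resistant lots should show more glucose at four hours, with steady xylose and mannose. Report recovery against dry mass, including the 6–7% that may remain unexplained.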